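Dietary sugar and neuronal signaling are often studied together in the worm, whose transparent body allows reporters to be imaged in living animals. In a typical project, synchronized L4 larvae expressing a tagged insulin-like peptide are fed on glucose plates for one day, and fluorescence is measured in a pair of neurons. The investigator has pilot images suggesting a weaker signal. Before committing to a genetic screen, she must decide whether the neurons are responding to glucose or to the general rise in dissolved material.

Most investigators first reach for L-glucose, which matches D-glucose physically but is not metabolized. However, it retains the reactivity of a reducing sugar and can itself alter neuronal reporters. Subtracting its effect may therefore remove the very response under investigation.

The essential precaution is to include equimolar sorbitol from the outset. Spread 400 µL of 1 M D-glucose (D), L-glucose (L) or sorbitol (S) on separate 10 mL plates to give about 40 mM, and give baseline plates the same volume of water (W). Dry the plates for a day, seed them, and expose the larvae for 24 hours.

Report three contrasts with confidence intervals. Provided the effects add, S − W measures osmolarity, L − S measures nonosmotic activity common to both glucoses, and D − L measures activity peculiar to D-glucose.

Similar responses to all three solutes suggest osmolarity. A response confined to the two glucoses, each differing directly from sorbitol, implicates glucose without its metabolism. A response to D-glucose alone suggests metabolism or stereospecific recognition. None of these patterns establishes a mechanism. Because live bacteria can metabolize D-glucose and sorbitol, repeat the full comparison on killed food.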